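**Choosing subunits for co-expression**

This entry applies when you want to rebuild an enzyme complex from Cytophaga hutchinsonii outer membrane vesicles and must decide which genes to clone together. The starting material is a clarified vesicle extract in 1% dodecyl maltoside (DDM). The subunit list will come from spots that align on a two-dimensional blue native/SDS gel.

1. Reserve some untreated extract, because the following wash has limited, qualitative support.
2. Before adding dye, dilute the rest about tenfold in cold native buffer containing 0.5% DDM. Clarification leaves solubilised lipid, which may smear the gel and hide subunits.
3. Reconcentrate to the starting volume on a 100 kDa ultrafilter, which holds complexes without greatly concentrating DDM.
4. Compare equal protein loads of both samples, and check the filtrate for losses.
5. Select genes from compact, aligned spots, because streaks cannot establish which proteins belong together.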